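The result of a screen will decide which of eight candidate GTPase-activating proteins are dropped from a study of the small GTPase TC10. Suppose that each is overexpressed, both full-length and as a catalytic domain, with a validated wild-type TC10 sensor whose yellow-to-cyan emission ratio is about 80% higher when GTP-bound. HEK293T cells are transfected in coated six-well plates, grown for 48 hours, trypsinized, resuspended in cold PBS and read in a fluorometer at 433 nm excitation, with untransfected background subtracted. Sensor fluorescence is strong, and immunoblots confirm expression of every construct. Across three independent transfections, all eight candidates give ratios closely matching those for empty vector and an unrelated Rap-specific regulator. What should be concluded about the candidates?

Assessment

Eight negatives could reflect poor expression or autoinhibition, but your immunoblots address the first, and the isolated catalytic domains make the second an unlikely explanation for the whole panel. Weak optical signal is no better an explanation, given strong fluorescence, background subtraction and agreement across three transfections.

What matters next is how far the ratio could have fallen. These proteins accelerate GTP hydrolysis, so they can only lower the signal from sensor that is already GTP-bound. The 80% figure describes the span between the two states, without telling you where your cells started. Set the GDP-bound ratio at 1.0 and the GTP-bound ratio at 1.8. If half the sensor is loaded, you start near 1.4, and removing most of that GTP gives an obvious drop. If only a tenth is loaded, you start near 1.08, and even a perfect enzyme lowers the ratio by about 7%. Halving the loading would give less than 4%, which could easily look like no change.

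Low loading is plausible here. The sensor is wild type, nothing has been added to drive exchange, and endogenous regulators are already acting on it. You also read cells after trypsinization and suspension in cold PBS, which removes adhesion and growth factor inputs that sustain Rho-family signaling. Any difference present in the dish could shrink as the control cells lose GTP loading. Empty vector and the Rap regulator cannot reveal this, because both are expected to do nothing, and there is no control showing that the ratio can go down.

You should therefore drop none of the candidates on this evidence. I am confident that the screen is inconclusive, though less sure that low loading is the cause. First compare the wild-type baseline with inactive and GTP-locked sensor mutants under the same handling. Then repeat the screen in attached cells with demonstrably raised loading, using modest exchange factor expression, so that an active candidate has something to remove.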